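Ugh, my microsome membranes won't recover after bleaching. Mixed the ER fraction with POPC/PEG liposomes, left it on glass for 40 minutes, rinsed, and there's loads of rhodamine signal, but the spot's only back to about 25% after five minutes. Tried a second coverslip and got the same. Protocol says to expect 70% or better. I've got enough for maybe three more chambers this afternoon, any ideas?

My best bet is that the glass is covered in unruptured vesicles, which are bright but can't exchange lipid. Microsomes are protein-rich and rupture poorly, so use less ER and merge it with the liposomes first. Try a fifth of your current ER input and bath sonicate the mixture for about 10 minutes near room temperature, since mixing alone does little.

The other main suspects are glass that isn't hydrophilic enough and the liposomes themselves. Clean coverslips in warm 2% Hellmanex, rinse thoroughly, dry, and plasma treat just before use if you can. Water should spread flat. Re-extrude old or cloudy liposomes at 50 to 100 nm, and check the PEG lipid content, since about 0.5 mol% is typical and several percent can hinder rupture.

Use your first chamber for labelled liposomes alone on fresh glass, at 0.1 to 0.2 mg/mL in buffer with 150 mM NaCl. They should recover almost completely. If they do, put the diluted, sonicated mixture in the second, and keep the third for repeating it or lowering the ER further. If they don't, spend the second on fresh liposomes with 2 mM calcium in a phosphate-free buffer, and hold back the ER until that works.

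While those incubate, try rescuing a failed chamber. Add plain liposomes for 20 minutes at 37 °C, rinse briefly with water for an osmotic shock, then return to buffer without letting air touch the surface. Better recovery points to incomplete rupture. Also look at your existing FRAP curves: a plateau at 25% means immobile material, whereas a steady climb means you should record longer or bleach a smaller spot.

If nothing works today, snap freeze the remaining ER in small aliquots with 250 mM sucrose and run a dilution series next time. Once you get recovery, confirm that ER material is still there with a marker, since a nearly pure POPC bilayer will also pass FRAP.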